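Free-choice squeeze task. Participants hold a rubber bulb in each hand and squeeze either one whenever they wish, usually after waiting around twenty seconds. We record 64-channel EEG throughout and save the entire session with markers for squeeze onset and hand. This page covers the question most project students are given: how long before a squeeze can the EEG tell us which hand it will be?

1. Take past-only windows on a regular grid across every wait. This matters most. Squeeze-locked epochs omit similar states that led nowhere, so accuracy can ramp up without any forecasting power, over a span set by the EEG's relaxation time.
2. Label windows by next hand, and by left, right or nothing within several horizons. Keep natural frequencies and never sort by time remaining, which reinstates the selection.
3. Score hand and timing separately by held-out log-loss reduction against an EEG-free model. Claim only successful horizons, since these reflect actual forecasts.
4. Measure the signal's memory. Cluster patterns into states, fit transitions at step Δt, and calculate τ = −Δt/ln|λ| from the eigenvalue second largest in magnitude.
5. Simulate those transitions, releasing squeezes from hand-associated states through an independent random gate at the observed rate. A squeeze-locked ramp that this reproduces cannot establish early decisions. Label permutation is no substitute, because the selected epochs truly differ.
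6. Check stability across state counts and sessions, because these data-hungry steps have support only from simple models.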